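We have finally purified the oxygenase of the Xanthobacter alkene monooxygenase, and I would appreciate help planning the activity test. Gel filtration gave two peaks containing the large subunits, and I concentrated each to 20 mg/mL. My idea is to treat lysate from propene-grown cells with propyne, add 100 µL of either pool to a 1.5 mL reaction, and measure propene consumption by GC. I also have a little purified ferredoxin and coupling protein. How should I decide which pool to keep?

Your proposed 2 mg addition could lead you to discard good enzyme. With lysate providing the partners, too much oxygenase can slow the whole reaction, probably by sequestering coupling protein. Begin near a tenth of the lysate protein mass. A quarter can already fail, and you would be at about four tenths.

1. Assay the lysate for protein and put 5 mg in every 1.5 mL reaction.
2. For each pool, prepare doses of 0.125, 0.25, 0.5 and 1 mg. These are 6.25, 12.5, 25 and 50 µL of stock. Even out the volumes with buffer.
3. Before adding them, give the lysate 15 minutes under 1% propyne with 5 mM each of NADH and DTT at pH 7. Flush the headspace with air.
4. Set up buffer alone, propyne-treated lysate alone, mock-treated lysate, and mock-treated lysate plus 1 mg of each pool. If a pool slows the mock, it is inhibitory at that dose, and failed rescue there cannot show that it is dead.
5. Add propene, trying about 200 ppmv first, and bring the vials to 30 °C. Start with NADH and sample at 3 minute intervals for 15 minutes.
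6. Subtract the propyne-only rate and divide by milligrams of oxygenase. Compare these apparent specific activities only where doubling the dose roughly doubles the net rate.

Should a pool show nothing, reduce the dose further or add your ferredoxin and coupling protein at one mole each per mole of oxygenase. Keep relying on lysate for reductase, since a replacement may not sustain catalysis. Next, look for two irons per αβγ unit and run a gel that resolves γ, which the earlier peak may lack.

These proportions have only slim support, from the isoprene enzyme, and the mechanism is an inference. Let your titration locate the best dose for each pool.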